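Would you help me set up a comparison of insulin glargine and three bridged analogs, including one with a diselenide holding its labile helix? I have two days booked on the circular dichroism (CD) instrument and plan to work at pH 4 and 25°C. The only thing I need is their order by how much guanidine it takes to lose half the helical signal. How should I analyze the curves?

Use the CD midpoints. Trouble arises with that diselenide when a two-state free energy is taken as a global gain and used to predict core hydrogen exchange, which slows far less than expected. You are asking only about resistance to helix loss in guanidine, and CD measures that directly.

Prepare all four proteins at equal concentration in the same buffer at your chosen pH and temperature. Make a guanidine series wide enough to define both baselines, with extra points through the transition, and check the denaturant concentrations by refractive index. Let the samples equilibrate, read ellipticity at 222 nm, and subtract the blanks.

For each protein, scale the signal between its folded and unfolded baselines and find the concentration at which half the change has occurred. Repeat with independently prepared series to estimate the uncertainty. You do not need exchange measurements for this purpose.

Treat midpoints that are indistinguishable within error as ties, and list the proteins from highest to lowest, with the highest being the most resistant.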